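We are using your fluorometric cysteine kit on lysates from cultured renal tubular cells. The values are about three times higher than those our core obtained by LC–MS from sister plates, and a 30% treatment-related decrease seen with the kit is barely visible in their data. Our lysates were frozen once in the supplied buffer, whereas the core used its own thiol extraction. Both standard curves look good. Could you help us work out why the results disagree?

My best bet is that the two preparations measure different pools. Cysteine oxidises quickly, so LC–MS reads low without immediate alkylation, while a kit with a reducing step also counts cystine and possibly protein-bound cysteine. The kit may also respond to glutathione, which is far more abundant and could explain your 30% decrease. Buffer standards reveal neither problem.

First, run glutathione alone in the kit at your lysate concentration. Then split one fresh harvest between both methods, with and without a cysteine spike at lysis, including a TCEP-reduced LC–MS aliquot. Agreement after reduction points to disulfides, while poor recovery suggests loss or interference. Deproteinise, include a probe-free blank and normalise identically.

If they still disagree, trust LC–MS with N-ethylmaleimide extraction and a labelled cysteine standard. This also counts cysteine reversibly bound to pyruvate, so it could hide a fall in free cysteine if your treatment raises pyruvate. In that case, look for their thiazolidine adduct in an underivatised extract.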